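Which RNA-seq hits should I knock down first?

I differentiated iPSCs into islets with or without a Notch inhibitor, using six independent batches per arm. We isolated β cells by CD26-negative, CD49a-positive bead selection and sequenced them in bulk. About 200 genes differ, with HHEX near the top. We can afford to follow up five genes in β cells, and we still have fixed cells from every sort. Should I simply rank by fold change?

Best answer: First establish which cells produced those differences. Your selection can retain δ cells along with β cells, and HHEX is a δ-cell gene. If treatment changes δ abundance, ranking by fold change could send you after genes that never changed in β cells. This carryover is not seen consistently across labs, so test your saved material.

Stain a sparse spread from each sort for C-peptide and somatostatin, plus DAPI. The somatostatin antibody matters most, because glucagon, NKX6.1 or SLC18A1 would not identify δ cells. Count several hundred cells, keeping double-positives separate, and calculate:

δ fraction = somatostatin-only cells / all DAPI+ cells.

Compare that fraction between arms, and plot SST and HHEX expression against it. If replication allows, refit your expression model with δ fraction as a covariate. If it tracks treatment almost perfectly, the model cannot separate their effects.

Then shortlist the hits that persist, and co-stain each product with insulin and with somatostatin. Spend your five knockdowns on candidates with clear β-cell signal and negligible δ-cell signal.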